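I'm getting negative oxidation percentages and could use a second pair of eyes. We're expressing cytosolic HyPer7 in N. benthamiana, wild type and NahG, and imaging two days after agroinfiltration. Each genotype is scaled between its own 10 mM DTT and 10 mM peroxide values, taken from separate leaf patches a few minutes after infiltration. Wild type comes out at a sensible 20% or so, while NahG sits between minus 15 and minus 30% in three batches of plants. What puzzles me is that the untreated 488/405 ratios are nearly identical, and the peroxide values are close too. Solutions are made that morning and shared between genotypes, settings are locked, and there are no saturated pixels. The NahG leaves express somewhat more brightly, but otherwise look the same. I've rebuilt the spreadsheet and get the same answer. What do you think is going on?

My best bet is that DTT is causing oxidation in the NahG patches. A negative percentage means that their ratio is higher than the untreated one, and since your untreated and peroxide ratios match between genotypes, the DTT value is the odd one out. I'd consider three causes, in this order.

1. In salicylic-acid-depleted leaves, DTT can raise the HyPer7 ratio within minutes even when resting ratios look normal, probably because reductive stress provokes peroxide production. Your minimum is then falsely high.

2. Infiltration provokes an oxidative burst that is larger or longer in NahG. Infiltrate gently, image away from the syringe mark and wait for a plateau.

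3. The patches differ in background or expression. Autofluorescence at 405 nm lowers ratios more in dim cells, which could make the wild-type minimum look lower. This is less likely given your matching untreated ratios, but plot ratio against brightness and subtract values from similarly treated empty-vector patches.

The quickest test is to infiltrate both genotypes with buffer alone or DTT at pH 7 to 7.5, and follow the same cells before treatment and at about 3, 15, 30 and 60 minutes, using minimal light. Include 0.1 mM EDTA in both to limit peroxide from metal-catalysed DTT oxidation. A larger rise with buffer in NahG indicates a burst. A flat buffer trace with a slow DTT decline points to sluggish reduction, and only then would I vacuum-infiltrate discs with 20 mM DTT. If DTT raises the ratio above buffer, reject it as the NahG minimum, however stable the reading.

For an independent minimum, co-express cytosolic ascorbate peroxidase (APX), and verify that it lowers the ratio in each genotype against a control lacking the enzyme. Don't add DTT, which can oxidise the sensor in APX-expressing tissue too, and measure the peroxide maximum without added APX. Where DTT does work, take resting, reduced and oxidised readings from the same disc, washing well between reagents.

Since your maxima agree, you can rescue the existing data by applying wild-type endpoints to both genotypes and labelling the scale as wild-type-referenced. Alternatively, report ratios, or ratios relative to the peroxide maximum, for both. Don't clip the negatives to zero, and treat the wild-type 20% as provisional too, since DTT may reduce the cytosolic sensor incompletely. So far, your data show no evidence of a resting difference.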